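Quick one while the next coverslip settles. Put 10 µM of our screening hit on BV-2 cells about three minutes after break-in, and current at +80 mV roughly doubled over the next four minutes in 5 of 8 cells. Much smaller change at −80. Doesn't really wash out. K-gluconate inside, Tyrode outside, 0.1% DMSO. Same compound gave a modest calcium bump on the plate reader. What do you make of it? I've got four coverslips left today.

I wouldn't call it a compound effect yet. A slowly growing outward current that doesn't wash out is just what TRPM7 does in BV-2 cells as magnesium dialyses away, especially with little Mg or MgATP inside. Swelling-activated chloride current is next, then real channel activation. The calcium bump could be unrelated, or compound fluorescence.

Use the first coverslip for 0.1% DMSO alone, with identical timing and perfusion, recording for ten minutes. On the second, wait for a flat baseline before adding compound. Meanwhile, check whether your five responders were already creeping up, and subtract their before ramps from their after ramps. Reversal near 0 mV with a steep rise beyond +50 suggests TRPM7, whereas gentler rectification reversing towards the chloride equilibrium potential suggests chloride current. Reversal near −80 points to potassium channels.

If vehicle cells run up too, spend the last two coverslips testing the compound with about 3 mM free magnesium inside to suppress TRPM7. If cells are visibly swelling, add 30 mM mannitol to the bath instead. Dialysis may activate the chloride current without swelling, so if the ramps still point to chloride, check whether 10 to 20 µM DCPIB blocks it. If vehicle stays flat, use those coverslips to apply compound at three minutes in some cells and eight in others. A response that follows application rather than break-in is worth pursuing, even without washout.

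Before leaving, read the compound in cell-free wells to check its fluorescence.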